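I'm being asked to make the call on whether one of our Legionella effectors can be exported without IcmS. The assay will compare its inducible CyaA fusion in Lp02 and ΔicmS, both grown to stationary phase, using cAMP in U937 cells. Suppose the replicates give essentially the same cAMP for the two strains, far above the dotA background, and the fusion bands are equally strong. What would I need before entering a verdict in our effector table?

Stationary ΔicmS cultures make me think of DotL. That coupling protein declines in the mutant once growth stops, though it persists in wild type, and even effectors that need no adaptor appear to be exported less well. So a low mutant reading from these cultures would be hard to interpret. I would have to repeat it with early induction, a late exponential harvest of both strains and RalF alongside.

But the reading I'm supposing isn't low. The mutant delivers as much as its parent, and a handicap to export can't make a dependent effector look independent. Could extra fusion protein in the mutant be hiding a defect? The equal bands rule that out.

That leaves the ordinary arithmetic. I subtract the dotA background from both cAMP values and divide mutant by wild type, which here would give about one. Younger cultures would cost another round of infections without changing the answer. With those results, I'll accept the stationary-phase assay and enter the effector as IcmS independent, with no retest.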